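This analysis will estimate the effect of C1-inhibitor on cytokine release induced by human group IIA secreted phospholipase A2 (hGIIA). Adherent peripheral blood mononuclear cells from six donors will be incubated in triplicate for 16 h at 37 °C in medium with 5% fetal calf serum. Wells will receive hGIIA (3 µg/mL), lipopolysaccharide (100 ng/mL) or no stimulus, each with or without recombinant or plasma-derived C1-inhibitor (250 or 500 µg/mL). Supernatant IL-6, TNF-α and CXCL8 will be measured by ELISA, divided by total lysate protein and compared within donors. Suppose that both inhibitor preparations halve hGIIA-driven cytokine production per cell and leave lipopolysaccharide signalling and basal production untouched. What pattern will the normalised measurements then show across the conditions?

Let's write our measurement as a fraction, with secreted cytokine on top and lysate protein underneath. The top changes as supposed, so we need to ask whether inhibitor-treated wells differ underneath.

Could the added proteins kill cells? To distort a twofold effect seriously, we would need substantial death or detachment specific to certain wells. C1-inhibitor at 250 to 500 µg/mL is about one to two times its plasma concentration, and hGIIA acts poorly on healthy mammalian outer membranes. Neither gives us much reason to expect killing, alone or together. Unchanged basal and lipopolysaccharide responses also argue against general inhibitor toxicity, and normalisation partly corrects modest cell loss.

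Could the inhibitor itself inflate lysate protein? It is present on only one side of our comparison, so it wouldn't automatically cancel. But 5% serum already supplies roughly 2 mg/mL protein, and the inhibitor adds only about 12 to 25% to that. With ordinary rinsing before lysis, its contribution should be small. Appreciable carryover would also lower the basal and lipopolysaccharide values, making it recognisable. Donor differences in monocyte content largely cancel within donors.

We should therefore see the supposed biology come through. Normalised IL-6, TNF-α and CXCL8 will rise with hGIIA, and that response will be about halved by either preparation, at both doses as supposed. If only the increment above basal is halved, unsubtracted values will fall by somewhat less than half. Lipopolysaccharide wells will stay high and unstimulated wells will stay at baseline, with or without inhibitor.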